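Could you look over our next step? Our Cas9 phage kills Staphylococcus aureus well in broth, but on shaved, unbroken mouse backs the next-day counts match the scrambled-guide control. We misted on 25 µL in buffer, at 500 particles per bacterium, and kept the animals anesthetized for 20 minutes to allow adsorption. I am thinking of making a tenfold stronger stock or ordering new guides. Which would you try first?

I would change the vehicle first. That mist dries in around a quarter of an hour. Adsorption may have succeeded, but the cells still have to produce Cas9 and its guide, which drying probably suppresses.

Keep your dose, mixing it as 10 µL of stock into about 40 µL of sterile hydrogel without antimicrobials. Spread it and leave it wet, checking that it stays moist throughout your broth killing time. Compare against scrambled-guide phage in identical gel. The mechanism is unproven and the evidence slim, so repeat both buffer groups alongside to see whether gel helps.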